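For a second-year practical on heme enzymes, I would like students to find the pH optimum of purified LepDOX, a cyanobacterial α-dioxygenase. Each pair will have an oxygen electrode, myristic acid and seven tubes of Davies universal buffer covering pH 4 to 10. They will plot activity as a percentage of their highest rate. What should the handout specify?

Specify three separate buffers, each at 0.1 M: sodium acetate at pH 4–6, Tris–HCl at pH 7–9 and glycine–NaOH at pH 9–10. LepDOX stays near full activity from pH 6 to 9 in suitable single buffers, but Davies buffer leaves only weak activity at pH 7. Students would call that 100% and report a false, sharp optimum. The enzyme is also much slower in 0.1 M phosphate than in acetate or Tris at matching pH.

Why does this happen, they may ask? Inhibition by an ingredient such as phosphate is possible, although ionic strength could instead alter fatty acid availability. The cause is unsettled, and the choice of buffers is the same either way.

Have everyone measure initial rates at 25 °C with equal enzyme, 2 mM myristic acid and 1% (v/v) Triton X-100. They should verify reaction pH and graph each buffer separately, including both pH 9 readings. Demonstrate the electrode in Tris–HCl at pH 7, then give every pair the three buffer series.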